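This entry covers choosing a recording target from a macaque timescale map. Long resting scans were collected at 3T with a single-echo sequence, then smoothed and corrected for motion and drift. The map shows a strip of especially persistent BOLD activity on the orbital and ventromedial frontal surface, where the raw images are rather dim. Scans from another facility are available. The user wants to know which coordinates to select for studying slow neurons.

The slow strip coincides with dim images, which suggests susceptibility dropout. After smoothing, such voxels can be dominated by slow noise, so picking the peak may target an artifact. Divide each voxel's original mean by its temporal standard deviation to obtain its temporal signal-to-noise ratio. Regress decay time on that ratio separately for each facility, correlate the residual maps, and favor locations that remain slow in both. Those are still only candidates. The human evidence is inconsistent and may not transfer to monkeys, so plot the relationship in your animals first.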